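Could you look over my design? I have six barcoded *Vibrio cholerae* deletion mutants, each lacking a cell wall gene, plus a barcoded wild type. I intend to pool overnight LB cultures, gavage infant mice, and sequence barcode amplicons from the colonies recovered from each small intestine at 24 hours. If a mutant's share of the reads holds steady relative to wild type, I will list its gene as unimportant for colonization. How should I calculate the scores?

Build a second pool from growing cells before you score anything. In infant mice, overnight inocula mask the colonization defect of the *V. cholerae* envelope mutant ΔibaG, which is nearly normal from stationary phase but about 50-fold behind from exponential phase. Barcodes count the same survivors as plates do, so any of your six could be missed in that way.

1. Grow all seven strains separately in LB at 37°C, both overnight and to an OD600 of 0.2 to 0.3.
2. Dilute the overnights 1:1,000 and the growing cultures 1:100, and make one evenly mixed pool per phase.
3. Plate and sequence a sample of each pool as its input.
4. Give each pool to its own group of mice, at 50 μl per animal, and recover at 24 hours.
5. For every mouse, divide each mutant-to-wild-type read ratio by that ratio in the matching input.

Report geometric means by phase, and compare phases with Mann-Whitney U tests, adjusted for six comparisons. Put a gene on your unimportant list only when its mutant stays near 1 in both pools.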